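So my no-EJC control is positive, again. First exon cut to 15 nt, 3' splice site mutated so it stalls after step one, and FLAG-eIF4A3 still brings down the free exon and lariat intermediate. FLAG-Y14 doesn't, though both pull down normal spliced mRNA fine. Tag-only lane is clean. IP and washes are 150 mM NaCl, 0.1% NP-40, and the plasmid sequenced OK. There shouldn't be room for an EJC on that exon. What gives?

You're probably right that there's no EJC. eIF4A3 is most likely bound to the stalled spliceosome through CWC22, which recruits it without needing a binding site on the exon. That spliceosome holds both the free exon and the lariat intermediate, and survives your mild washes. Y14 needs eIF4A3 to clamp onto RNA before joining stably, so its negative result fits.

Split the reaction and add 1% Empigen BB to one half during binding and all washes, without crosslinking. It removes this loose association, while a deposited EJC stays locked on RNA. Your short-exon signal should disappear, while both baits still recover normal spliced mRNA. Include a stalled substrate with a full first exon, which should stay positive because the EJC forms before ligation.

If the signal persists, I'd try these:

- Compare wild-type eIF4A3 with a published mutant defective in CWC22 binding. Losing the intermediates would support recruitment, provided expression matches. It will impair normal EJC loading too.
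- Split the beads and wash at 150, 300 and 500 mM NaCl, alongside normal spliced mRNA. A true EJC should outlast the recruited protein, although spliceosomes can be fairly salt-resistant.
- If that's ambiguous, digest with micrococcal nuclease before the IP. Only full-exon substrates should give the roughly 8 to 10 nt EJC footprint.

For a negative control that works in mild buffer, keep the 15 nt exon but restore the 3' splice site, and score the released mRNA, checking that enough is made. An intronless version of the mRNA is the easy fallback. Meanwhile, use Y14 as your readout for EJC assembly.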